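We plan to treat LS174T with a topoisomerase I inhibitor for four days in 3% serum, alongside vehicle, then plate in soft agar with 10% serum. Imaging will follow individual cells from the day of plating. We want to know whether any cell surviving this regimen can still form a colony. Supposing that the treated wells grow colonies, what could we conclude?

Most people would worry about clumps masquerading as colonies, but following individual cells takes care of that.

Your cells also have a restricted diet before testing, and culture history can persist through a change of medium. Acinetobacter, for example, makes less biofilm after a shaken starter than a still one, even at equal density. In LS174T, several days in 3% serum can nearly abolish untreated colony formation despite rich agar, inflating an apparent drug-induced gain.

Your controls may well be suppressed, but that error requires a comparison with them. You are asking only whether survivors can form colonies, and a colony grown from one survivor settles it whatever the controls do.

Run the experiment as planned and score at 10 to 20 days. If colonies appear, report that some cells surviving this regimen can grow without anchorage, and give the number per viable cell plated.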